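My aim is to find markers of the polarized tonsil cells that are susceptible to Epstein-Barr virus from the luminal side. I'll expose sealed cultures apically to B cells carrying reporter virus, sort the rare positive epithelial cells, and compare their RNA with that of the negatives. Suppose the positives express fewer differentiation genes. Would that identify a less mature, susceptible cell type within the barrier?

Most people would go straight to the gene list, but I might be comparing cells on the barrier with cells in it. Rare positives can overlie sealed tonsil monolayers, and sorting erases that distinction. I need XZ and YZ confocal views of sister inserts, counting positives that share the ZO-1 belt separately from those above it. Since infected cells can also be expelled, as in airway cultures, I'll check unexposed inserts, earlier harvests and apical washes before dismissing any. I'll do that imaging before paying for sequencing.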